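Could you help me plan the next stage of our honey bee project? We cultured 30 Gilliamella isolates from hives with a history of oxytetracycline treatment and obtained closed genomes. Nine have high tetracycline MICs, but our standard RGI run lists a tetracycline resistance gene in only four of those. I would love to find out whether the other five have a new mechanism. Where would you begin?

I would first look for a familiar gene that went unreported. RGI hides matches below its bitscore cutoff as Loose, and a nearly identical, full-length protein can fall just short. Rerun all 30 genomes with `--include_loose`. Disregard the category labels and shortlist hits that align over most of the reference, with at least 80% identity and 80–120% of its length. Those bounds are rough, so review near misses too. Screen the same genomes with ResFinder, retaining inexact matches, and settle differences by alignment. Pursue a new mechanism only where resistance remains unexplained.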